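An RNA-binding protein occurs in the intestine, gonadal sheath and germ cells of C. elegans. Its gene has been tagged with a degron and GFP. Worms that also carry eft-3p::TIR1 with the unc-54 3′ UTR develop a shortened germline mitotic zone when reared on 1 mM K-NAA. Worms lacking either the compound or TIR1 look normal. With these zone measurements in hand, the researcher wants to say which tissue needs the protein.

**1. Do these results establish somatic action?**

No. This nominally somatic driver can strongly deplete germline protein too, and the controls would look normal either way. The site remains unresolved. Support for this effect comes from one target, and other labs' findings are mixed, so test it directly.

**2. What should be measured?**

Measure germ cell GFP for every driver, with and without K-NAA, matching the experiment's dose, duration and stage. Locate the gonad's middle plane with an independent germline marker and average about three distal regions. The fraction remaining is (test − background)/(reference − background). Tagged worms without TIR1 give the reference, and untagged worms with driver and marker give the background.

**3. Which comparison identifies the site?**

Compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion. A short zone with sun-1p shows a germline role. A short zone after somatic depletion, with germline GFP preserved, shows non-autonomous action. If sun-1p depletes germ cells at least as deeply as eft-3p without effect, germline loss alone is insufficient. Cross-check with germline-restricted versus whole-animal RNAi.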